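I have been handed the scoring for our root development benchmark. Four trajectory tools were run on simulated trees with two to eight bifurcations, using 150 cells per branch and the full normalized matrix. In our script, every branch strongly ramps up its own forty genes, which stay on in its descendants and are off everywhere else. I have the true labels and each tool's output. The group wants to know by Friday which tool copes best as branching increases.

Can I trust the larger trees? I would doubt them if branches took unconstrained directions, as in Splatter's paths mode, where unrelated segments increasingly land together and trip some tools more than others. Here, though, each branch raises a private set of genes and keeps what it inherited. Every step takes it further from earlier segments, so it cannot fold back. I will score all the levels as planned, using normalized mutual information for branches and rank concordance along the longest true trajectory for pseudotime, and read any decline as the tools' difficulty with branching.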